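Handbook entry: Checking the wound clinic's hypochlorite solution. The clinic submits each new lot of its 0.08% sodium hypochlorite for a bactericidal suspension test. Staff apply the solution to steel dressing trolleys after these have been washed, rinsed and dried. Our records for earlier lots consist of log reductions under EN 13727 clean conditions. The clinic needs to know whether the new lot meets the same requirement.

1. Confirm the intended use. Chlorine rinses that meet wound exudate need a peptone and albumin load, because low albumin alone overstates their killing. This solution meets washed steel, so the clean condition is appropriate.
2. Hold one volume of bacteria in standard diluent with one volume of 3 g/L albumin for two minutes, to represent slight residual soil.
3. Add eight volumes of product, then neutralize at the specified contact time so that killing stops.
4. Count survivors and apply the usual pass criterion, which keeps lots comparable.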